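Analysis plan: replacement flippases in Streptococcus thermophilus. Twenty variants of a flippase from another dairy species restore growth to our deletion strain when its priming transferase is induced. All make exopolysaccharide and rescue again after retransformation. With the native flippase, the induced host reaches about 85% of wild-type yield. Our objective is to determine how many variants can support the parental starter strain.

Yield obtained with an efficient flippase does not reveal the activity a weak one needs for survival. We will therefore not treat the 15% gap as the added burden, and will allow for most variants failing. All twenty will be placed at the native flippase locus, with the transferase natively controlled and a backup native flippase induced. We will score colony size and uninduced-to-induced count ratios against native and unmutated foreign controls. Success will require growth and polymer after backup deletion. Each background will be reported separately.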